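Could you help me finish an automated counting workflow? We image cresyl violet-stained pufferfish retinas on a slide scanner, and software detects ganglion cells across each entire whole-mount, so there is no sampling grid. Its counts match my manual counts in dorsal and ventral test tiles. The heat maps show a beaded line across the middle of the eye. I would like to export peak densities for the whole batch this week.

Hold the export, because scanning everything still misses unstained cells. Vitreous can adhere most stubbornly across the middle, where you have no test tiles. It can turn a continuous streak into beads and may cut the peak by half or more.

1. Open raw meridional and peripheral tiles with identical display settings.
2. Mask faintly stained regions as missing, keeping those with dark, scattered cells.
3. If masks touch the likely streak, scan a replacement retina carefully freed of vitreous.

The cause is only suspected here, so see whether the beads persist in clean, uniformly stained specimens.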